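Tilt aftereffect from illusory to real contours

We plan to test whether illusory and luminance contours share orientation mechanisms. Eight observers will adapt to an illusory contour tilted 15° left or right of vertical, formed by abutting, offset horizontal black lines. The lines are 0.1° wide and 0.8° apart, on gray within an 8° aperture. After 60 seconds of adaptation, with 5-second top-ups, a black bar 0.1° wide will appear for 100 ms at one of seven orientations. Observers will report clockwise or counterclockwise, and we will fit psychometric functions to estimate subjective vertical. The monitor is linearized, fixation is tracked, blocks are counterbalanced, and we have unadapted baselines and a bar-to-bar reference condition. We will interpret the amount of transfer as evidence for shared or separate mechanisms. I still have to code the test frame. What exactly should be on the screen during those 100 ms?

Your adaptor is a contour embedded in a field of horizontal lines, while your test, if drawn the usual way, would be a lone black bar on gray. That changes both the type of contour and its surroundings, and you want to attribute the result to the first alone.

The surroundings could matter a good deal. An isolated, high-contrast bar gives a strong, precise orientation signal, and such tests tend to be harder to bias than weaker ones. An illusory contour is a weaker signal sitting among competing luminance edges. You could therefore get little transfer even with shared mechanisms, simply because the test is so much more salient than the adaptor. Your bar-to-bar condition would not settle this, since a strong adaptor might shift a test that a weak one cannot. Unadapted baselines remove standing bias, but say nothing about susceptibility to adaptation.

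Putting the horizontal lines behind the bar reduces that mismatch. They could serve as an orientation reference or slightly distort the bar, but they are symmetric about vertical and would be present in the baseline too. Adaptation to the inducers themselves should also largely cancel between left and right adaptors, because they are horizontal in both. What you must avoid is keeping their offset, since the test would then contain an illusory contour, and any aftereffect could be illusory-to-illusory. Linearization and fixation tracking already cover the main display and eye position worries.

So for those 100 ms, show the black 0.1° bar at its test orientation, centered where the adapting contour was and matched to it in length, superimposed on continuous, unbroken horizontal black lines. Make those lines 0.1° wide and 0.8° apart, on the same gray and within the same 8° aperture, with no offsets or line ends along the bar. Use that same test frame in the baseline and bar-to-bar conditions, and put the continuous lines behind the real adapting bar as well, so that the reference differs mainly in how the contour is defined.

I am fairly confident this is the fairer test, and I would expect more transfer than with a bare bar, though I cannot say how much. Matching the background does not guarantee equal salience, so substantial transfer will support shared mechanisms more strongly than weak transfer will support separate ones.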